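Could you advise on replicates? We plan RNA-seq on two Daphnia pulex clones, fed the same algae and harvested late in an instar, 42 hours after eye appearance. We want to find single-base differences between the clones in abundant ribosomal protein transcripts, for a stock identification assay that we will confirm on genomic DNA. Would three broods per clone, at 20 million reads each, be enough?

A fixed harvest time near a developmental switch often raises the number of samples needed, because some will have crossed the switch while others have not. With Daphnia, one clone might be in premolt and the other still approaching it. An expression comparison would mistake that for a clonal difference in regulation, and you would need spare broods to match them by phase.

Your broods may well differ in this way, but you are asking which bases the transcripts carry. Molt phase changes how often a gene is transcribed and leaves its inherited sequence alone. Ribosomal protein transcripts are plentiful throughout the cycle, so you will have coverage either way.

Three broods per clone is ample. Harvest as scheduled, use every good library, and choose well-covered sites where genotypes agree within each clone and differ between them.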